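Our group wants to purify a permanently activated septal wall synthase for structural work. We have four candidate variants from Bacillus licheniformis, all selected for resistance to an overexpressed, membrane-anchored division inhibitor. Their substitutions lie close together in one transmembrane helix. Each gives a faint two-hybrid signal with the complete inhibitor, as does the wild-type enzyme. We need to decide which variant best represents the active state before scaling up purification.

The choice depends on whether any variant is activated, so begin with what produced the observations.

Selection demands only that a cell divide. It can do so because the inhibitor never arrives, because the enzyme tolerates bound inhibitor, or because the enzyme is hyperactive. Resistance alone cannot separate these routes.

Two-hybrid colour appears when fusion proteins bring reporter fragments together in another host. That signal can remain visibly unchanged when native recruitment has collapsed, possibly through overexpression or additional contacts. All three routes therefore remain open, and the clustered substitutions could simply mark a docking surface. Evidence for this discrepancy is narrow, so check your own strains as follows.

1. Because wild-type enzyme could recruit the inhibitor, install each substitution at the native locus.

2. Because recruitment is visible, image fluorescent inhibitor with an independent division marker. Calculate recruitment as marked rings containing inhibitor divided by all marked rings. This is the decisive comparison with wild type. Verify that the fusion is intact and similarly abundant.

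3. Because the whole inhibitor may conceal a binding defect, use truncations and domain swaps to find a stable segment that localizes alone. It need not inhibit. If one exists, repeat the two-hybrid assay with it against every variant and wild type, keeping the complete inhibitor alongside.

4. Because the reporter host is artificial, co-immunoprecipitate segment and enzyme from Bacillus, normalizing recovery to wild type across biological replicates.

5. Because another protein might provide the docking site, check that depleting the synthase removes localization while depleting another complex member does not.

6. Because hyperactive division mutants are typically short, measure length without inhibitor.

A variant with lost localization, reduced segment binding and normal length is best explained by impaired recruitment and gives you no reason to expect an activated structure. Prioritize variants that make cells short, and test their activity before scaling up.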